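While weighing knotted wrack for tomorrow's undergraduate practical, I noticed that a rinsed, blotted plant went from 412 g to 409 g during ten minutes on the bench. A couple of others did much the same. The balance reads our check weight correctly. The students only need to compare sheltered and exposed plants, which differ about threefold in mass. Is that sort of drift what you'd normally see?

Yes, that's normal. You've lost about 0.7% as water evaporates from the surface, which is negligible beside a threefold difference.

For tomorrow, keep the plants cool and damp in closed bags, and have the students blot them the same way and weigh them promptly, to the nearest gram.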